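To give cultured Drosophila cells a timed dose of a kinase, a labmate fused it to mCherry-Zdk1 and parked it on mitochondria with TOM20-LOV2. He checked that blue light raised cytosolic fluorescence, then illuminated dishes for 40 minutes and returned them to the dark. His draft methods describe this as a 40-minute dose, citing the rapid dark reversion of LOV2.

He has shown when the dose starts, but its end remains unmeasured. This anchor is prone to clumping, which can strand cargo in the cytosol long after LOV2 reverts. He should follow individual cells through the same exposure and confirm that bleach-corrected cytosolic fluorescence returns to baseline as mitochondria refill. If it does, his construct is fine, and it may be, since the warning derives from GEF-H1 in human cells. Otherwise, he should separate TOM20 and LOV2 with moxBFP between coiled-coil linkers, keep checking every cell, and allow for perhaps half still failing.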